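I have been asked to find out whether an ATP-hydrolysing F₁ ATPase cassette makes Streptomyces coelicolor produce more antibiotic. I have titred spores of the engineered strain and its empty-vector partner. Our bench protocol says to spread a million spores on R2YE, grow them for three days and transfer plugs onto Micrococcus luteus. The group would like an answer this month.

The inoculum needs changing first. Crowding can trigger antibiotic production, probably by exhausting nutrients, so a million spores could give my control the very energy shortage the cassette should create. Even at 10⁵, zones can match while the chemistry differs.

I will spread 100 µL of 10⁴ viable spores/mL, giving 10³ per plate. Each 9 cm dish gets 20 mL of R2YE without added phosphate, since extra phosphate would repress both strains. After 72 hours at 28 °C, I will cut plugs from similarly covered areas. Parallel cellophane cultures will give dry weights, in case a bigger zone just means more mycelium.

The evidence for this density is thin and labs report mixed results, so I will add 10⁴ and 10⁵ plates and sample at 48 and 96 hours too. I want reproducible growth with small control zones, and I will repeat the comparison independently wherever I find that. Before reporting no effect, I will compare extracts of mycelium and agar on one LC-MS instrument.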